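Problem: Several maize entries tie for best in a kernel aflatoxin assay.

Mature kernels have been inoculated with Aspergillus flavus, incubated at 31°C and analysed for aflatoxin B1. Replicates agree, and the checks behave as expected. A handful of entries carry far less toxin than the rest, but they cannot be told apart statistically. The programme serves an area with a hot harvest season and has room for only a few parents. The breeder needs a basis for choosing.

Screen the tied entries again at 35°C, alongside a fresh set at 31°C. More replication at the original temperature cannot reveal which ones withstand heat. The living kernel's resistance is itself sensitive to temperature, and four extra degrees can leave an excellent entry as contaminated as a susceptible one while hardly slowing toxin formation.

**Set up the comparison.** Adjust the upper temperature to local field and storage records. Give each flask 10 g of undamaged, viable kernels at 25% moisture and a gas-permeable stopper. Inoculate with a regional isolate and incubate for five days. Include both checks and killed kernels at each temperature, and complete two runs of at least three replicates. Count spores as well as measuring toxin, since either can be high when the other is low.

**Read the controls.** The checks must separate at 31°C. Their convergence in the warmer incubator may reflect a real loss of resistance and is no reason to reject the run. Suspect the host when warming increases toxin in live kernels but not in dead ones. Suspect inhibition of the fungus when dead kernels also contain little. Because autoclaving may alter the kernel surface, this control does not show which tissue is responsible.

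**Break the tie.** Test log-transformed values for effects of entry, temperature and their interaction, and compare entries at each temperature. Score each entry by the larger of its two mean toxin levels, then select the smallest scores. Avoid averaging across temperatures, which can conceal a failure. Widen the germplasm search if every entry fails hot.

**Know what remains.** Assay finalists separately after a shallow cut over the embryo, as injury can also remove an advantage. Preharvest performance requires field testing. Heat-related failure is documented in very little material, and its frequency and mechanism are unknown.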